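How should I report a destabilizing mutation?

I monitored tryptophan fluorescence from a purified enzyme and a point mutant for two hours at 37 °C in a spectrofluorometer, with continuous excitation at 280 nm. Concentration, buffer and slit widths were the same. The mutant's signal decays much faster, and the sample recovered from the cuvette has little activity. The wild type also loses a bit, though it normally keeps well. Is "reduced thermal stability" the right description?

That description needs a dark comparison. Ultraviolet excitation can damage proteins, and a mutation can increase that susceptibility, so matching the slits does not cancel the effect. Your wild type's unexpected decline is a warning.

Hold an aliquot of each protein in the beam and another in a matching shuttered cuvette, at the same temperature for the same two hours. Assay all four against their starting activities, with replicates. The mutant's extra loss in darkness supports instability. Any further disadvantage that appears only in the beam should be reported as dependent on illumination.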